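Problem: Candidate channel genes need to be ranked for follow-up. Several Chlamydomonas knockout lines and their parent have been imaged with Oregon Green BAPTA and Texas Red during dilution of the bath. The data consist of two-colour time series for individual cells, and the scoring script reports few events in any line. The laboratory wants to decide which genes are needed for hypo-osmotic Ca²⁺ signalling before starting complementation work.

Cause: Hypo-osmotic Ca²⁺ spikes are small events that are expected in walled cells but may be entirely absent in wall-deficient ones. Lacking a wall does not confer general osmotic sensitivity, even though it can accompany a stronger salt response. If the parent is silent, a flat knockout says nothing about the gene.

Remedy: Establish a responding parent before ranking anything.

1. Check the background first. If it is wall-deficient, obtain the knockouts in a walled one. The evidence is slim, and other physiological differences could be responsible, so compare your parent directly with a walled wild type.
2. Load both dextran-conjugated dyes biolistically, wait two hours and choose motile cells.
3. Perfuse attached cells at 3 ml/min with 5 mM HEPES, pH 7.4, 1 mM KCl and about 300 µM free Ca²⁺. High Ca²⁺ provokes spontaneous spikes.
4. Record at 3-5 frames per second and change quickly to deionized water containing 50 µM CaCl₂. Half-strength buffer is insufficient.
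5. Compute the green/red ratio, R, excluding the independently spiking flagella. Apply Savitzky-Golay smoothing (window 5, order 2), then fit R₀ by asymmetric least squares.
6. Count runs of at least two frames with R/R₀ above 1.03, and measure false positives in unstimulated cells. A script set to 10% will overlook most events.
7. Confirm that roughly half or more of parental cells respond, with about four two-second spikes in the first minute, starting after some 15 seconds. Removing external Ca²⁺ with EGTA or adding 10 µM ruthenium red should largely eliminate them.
8. Challenge flat wall-deficient cells with 120 mM NaCl. A spike shows that the dye works, but does not show that they can sense dilution.

Now prioritize knockouts that respond less often than their walled parent. With no responders among n cells, the true fraction could still be about 3/n at the 95% upper limit, so image more cells before declaring a gene essential.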